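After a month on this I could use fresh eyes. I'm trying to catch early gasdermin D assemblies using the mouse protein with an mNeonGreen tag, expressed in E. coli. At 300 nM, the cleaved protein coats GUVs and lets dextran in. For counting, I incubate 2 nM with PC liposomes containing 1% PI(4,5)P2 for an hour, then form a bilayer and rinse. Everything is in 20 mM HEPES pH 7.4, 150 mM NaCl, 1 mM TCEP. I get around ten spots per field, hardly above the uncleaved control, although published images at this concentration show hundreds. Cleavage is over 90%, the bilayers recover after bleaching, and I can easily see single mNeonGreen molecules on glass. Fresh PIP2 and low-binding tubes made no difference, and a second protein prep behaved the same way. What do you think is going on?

My best bet is the 1 mM TCEP. At low nanomolar gasdermin D, it can suppress stable membrane binding, as can DTT or 2-mercaptoethanol, possibly by disturbing cysteines involved in anchoring and assembly. Pores at 300 nM don't rule this out.

The effect may not hold in every lab, so first compare 2 nM with and without TCEP, including uncleaved controls and minimizing reductant carryover from protein and caspase stocks. Compare spot density before interpreting oligomer size.

Your liposomes come second, since 1% PIP2 in PC offers little charge, though it normally suffices. Third, protein-loaded vesicles may rupture poorly and wash away, leaving a fluid bilayer made from empty ones.

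If counts stay low without TCEP, run 2, 20 and 100 nM against your current liposomes and ones with 20% PS added, keeping total lipid constant. Image some as intact, tethered vesicles, since PS can hinder bilayer formation. If vesicles carry protein but bilayers don't, count on vesicles or add protein to a preformed bilayer. If PS restores binding, you have an easy fix.

If binding stays poor, check Cys192 palmitoylation, which promotes membrane targeting. Even E. coli preps can be acylated, so test yours by acyl-biotin exchange with and without hydroxylamine. If it is unmodified, compare wild type and C192A purified from mammalian cells, confirming palmitoylation because it can be low without stimulation.

As a fallback, use whichever concentration of bacterial protein gives resolvable spots, remembering that concentration changes oligomer size, and shorten the incubation to catch early assemblies.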